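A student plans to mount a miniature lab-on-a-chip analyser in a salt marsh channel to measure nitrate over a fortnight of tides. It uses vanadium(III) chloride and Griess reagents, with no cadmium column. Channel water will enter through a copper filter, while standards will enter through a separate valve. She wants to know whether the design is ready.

**1. The usual check is to trust the onboard standards. Why does that fail?**

They never touch the filter. With vanadium reduction, a few micromolar copper interferes even in clean solutions, so samples read low while calibration looks perfect. Field losses from copper filters, established in one estuarine system, range from a fifth to most of the signal.

**2. How could she assess a copper part she cannot easily replace?**

She should pass the same fresh channel water through plastic, copper and plastic intakes, using both tidal extremes, triplicates and realistic standing times. Unless the first plastic value matches an independent copper-free analysis, the instrument needs servicing. A drop with copper beyond replicate scatter reveals bias, though not its mechanism, and calls for removal and a recovery check. Full agreement allows provisional use alongside independently analysed samples taken away from the intake.

**3. Must she understand the mechanism before choosing a design?**

No. Copper probably disturbs vanadium's reduction of nitrate and may destroy the diazonium intermediate, but the remedy is identical. She should fit a 0.45 µm polyethersulfone filter, try regular replacement against fouling and build the whole intake from plastic.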